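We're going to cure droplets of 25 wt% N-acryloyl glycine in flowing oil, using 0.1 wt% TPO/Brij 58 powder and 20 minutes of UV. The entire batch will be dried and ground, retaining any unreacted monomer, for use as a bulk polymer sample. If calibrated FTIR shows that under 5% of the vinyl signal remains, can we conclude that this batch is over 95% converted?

Best answer: A generous dose with no lower comparison always makes me pause, because pushing a reaction can degrade some other quality of its product. With this powder, that quality is size uniformity. At your loading, droplets can come out small and uneven, probably because the surfactant favours jetting. People who need matched beads therefore start near 0.001 wt% and rely on concentrated monomer and long exposure.

For that to mislead you, though, your conclusion would have to depend on particle size. You are grinding everything together and directly measuring the double bonds left in it. The stream may well jet, but the measured fraction describes the batch whatever sizes it contained. Yes, you could report over 95% conversion. Keep your recipe and run the FTIR as planned.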